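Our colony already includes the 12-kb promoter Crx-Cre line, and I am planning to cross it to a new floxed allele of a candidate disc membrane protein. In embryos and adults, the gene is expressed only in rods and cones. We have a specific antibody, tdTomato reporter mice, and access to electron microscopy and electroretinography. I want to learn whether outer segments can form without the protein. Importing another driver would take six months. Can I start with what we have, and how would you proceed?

Go ahead with the line in your colony. It causes trouble when the floxed gene is needed in the other places where it recombines, namely the retinal pigment epithelium and parts of the brain. For an essential, widely expressed gene, that can mean retinal whorls and systemic illness, and the 219-kb BAC-Crx-Cre would justify the wait. Your gene is expressed only in rods and cones, so those other tissues will lose a gene they do not use. The line also becomes active around embryonic day 12.5, comfortably ahead of outer segment formation.

You can follow an ordinary conditional knockout workflow.

1. Genotype the breeders and run a tdTomato cross in parallel to make sure your stock still recombines efficiently in photoreceptors. Labeling in the pigment epithelium is expected and is no reason to stop.
2. Produce Cre-positive flox/+ mice and breed them with flox/flox animals. Provided the loci assort independently, a litter of eight will average two knockouts and two Cre-negative flox/flox controls. Keep some Cre-positive heterozygotes as the usual check on Cre itself.
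3. Apply your antibody to retinal sections to confirm that the protein is gone and to spot patches that escaped deletion.
4. Fix eyes on postnatal day 9. Assess the nuclear layers by light microscopy, and use electron microscopy to see whether basal bodies dock, connecting cilia extend, and discs begin to form.
5. Measure rod and cone responses close to day 15, then take another set of sections close to day 17. These early time points help you distinguish outer segments that never developed from cells that later died.

If discs are absent or malformed in knockouts and normal in littermates, you can attribute the defect to loss of the protein in photoreceptors. If the retina looks normal despite complete deletion, consider whether a related protein is doing the same job.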